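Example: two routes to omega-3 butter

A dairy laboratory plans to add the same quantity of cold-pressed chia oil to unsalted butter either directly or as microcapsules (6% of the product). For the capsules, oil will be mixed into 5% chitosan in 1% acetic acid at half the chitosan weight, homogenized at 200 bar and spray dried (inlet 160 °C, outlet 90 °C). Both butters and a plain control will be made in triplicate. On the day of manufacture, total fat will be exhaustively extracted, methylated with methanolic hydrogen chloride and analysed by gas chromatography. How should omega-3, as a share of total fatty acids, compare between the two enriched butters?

Let's start with 100 g of product. The capsules are nominally one-third oil, so 6 g supplies 2 g of chia oil, containing roughly 1.2 g of omega-3. With butter at about 80% fat, we have around 77 g of total fat by the capsule route and 80 g by direct addition. Chitosan contributes no fatty acids, so displacing that little butter raises the omega-3 share by only about 0.06 percentage points.

Next we ask what only the encapsulated oil experiences. Spray drying could oxidise it, but evaporation keeps the droplets well below the 160 °C inlet temperature, and exposure is brief. Even a 10% loss of its omega-3 would cost only about 0.15 percentage points, so we would need severe damage to change the picture.

Only that oil has to escape a chitosan wall, too. Incomplete recovery would not cancel in our ratio, because we would selectively lose chia oil while recovering the milk fat. That could matter with a mild solvent wash, but here extraction is exhaustive, which means opening the capsules and recovering their oil. Once extracted, both oils undergo the same methylation and give the same detector response.

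We should therefore expect practically the same omega-3 share in both enriched butters, roughly 2% of total fatty acids against roughly 0.5% in the plain control. Any protection from encapsulation would emerge during storage, and on the day of manufacture the directly added oil has had little time to oxidise.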